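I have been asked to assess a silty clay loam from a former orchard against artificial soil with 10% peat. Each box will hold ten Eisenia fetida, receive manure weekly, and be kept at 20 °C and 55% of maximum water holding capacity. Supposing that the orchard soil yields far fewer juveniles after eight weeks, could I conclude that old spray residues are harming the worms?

One setting here was worked out for one material and is being applied to a quite different one. Such rules quietly assume the original's makeup, and make the newcomer seem more like it than it is. I remember this from colloids: a dose for clumping coated beads, scaled from long polymer chains to short ones, falls far short, possibly because small coils slip into the coating.

My borrowed figure is 55%. It leaves water readily available in artificial soil, but a silty clay loam holds much of its water in fine pores. Even at 60%, suction can be around −1,600 hPa, enough to stop cocoon production in some earthworms. So I could not blame residues, since drought alone might explain the shortfall.

I need to match the soils by suction. I will measure retention curves on triplicate samples packed like the boxes, and wet both soils to about −40 hPa (pF 1.6). For the orchard soil I expect roughly 75% of capacity, which I will record and accept. After two days I will check worm-free boxes with a tensiometer.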